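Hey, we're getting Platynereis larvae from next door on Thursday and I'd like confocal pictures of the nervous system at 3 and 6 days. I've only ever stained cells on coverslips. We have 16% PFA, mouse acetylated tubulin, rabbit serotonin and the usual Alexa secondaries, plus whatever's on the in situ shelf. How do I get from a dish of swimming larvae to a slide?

Treat them as small whole mounts: relax, fix, permeabilize and stain in tubes, with longer incubations than for coverslips. Starting Thursday, you can image early next week. Ask next door for both ages, or keep half of a 3-day batch at 18 °C and fix it on Sunday.

Gather the larvae with a lamp or a roughly 70 µm sieve. Relax them for 10 minutes in equal parts seawater and 7.5% magnesium chloride hexahydrate so they don't contract. Fix in 4% PFA in PTw (PBS with 0.1% Tween 20), a fourfold dilution of your stock, for 1 to 2 hours at room temperature with rocking. Wash four times in PTw, letting them settle each time and leaving a little liquid behind. The first batch can wait at 4 °C for the second.

Borrow proteinase K from the in situ shelf and try 100 µg/ml for about 1 minute at 3 days and 2 minutes at 6 days. Rinse twice in 2 mg/ml glycine, postfix for 20 minutes and wash well. Enzyme batches vary and digestion can destroy epitopes, so also keep an undigested tube of each age, permeabilized with 0.5% Triton.

Block for an hour in 5% serum in PTw, then add both primaries, starting at 1:500, for one or two nights at 4 °C. Wash five times over 3 hours, add anti-mouse and anti-rabbit secondaries at 1:500 with DAPI overnight, and wash again.

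Move them through 50% into about 80% glycerol with antifade. Mount with two or three layers of tape as spacers so the coverslip doesn't crush them, and nudge it to roll them ventral side up. Take stacks at about 1 µm steps with a 20× or 40× objective. Expect tubulin to light up the ciliary bands as well as axons, and the chaetae to autofluoresce, so set your exposure on the nerve cord. If the cilia are bright but the axons faint, check the undigested larvae before digesting longer, since protease may remove nerve staining while sparing cilia. If their nerves look better, shorten or skip the digestion.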